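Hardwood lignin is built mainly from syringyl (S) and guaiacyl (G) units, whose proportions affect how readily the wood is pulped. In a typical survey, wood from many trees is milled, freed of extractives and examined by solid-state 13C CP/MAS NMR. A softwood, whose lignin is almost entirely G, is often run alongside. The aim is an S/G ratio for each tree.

The signal near 153 ppm arises mainly from S carbons 3 and 5, while G carbons 3 and 4 form an overlapping shoulder near 148 ppm. Scaling a softwood spectrum to that shoulder and subtracting it ranks trees roughly correctly, but about halves S/G and compresses its range. The probable cause is softwood's own 153 ppm shoulder, which takes real S signal away with it.

Use constrained peak fitting instead. Place pseudo-Voigt peaks, initially 90% Gaussian, at 153, 148.5 and 146.5 ppm, and include overlapping neighbors. Fit one representative spectrum, letting positions move about 0.1 ppm and widths and shapes change slightly. Then lock these parameters and fit every spectrum with only amplitudes free. The areas give S/G = A(153) / [A(148.5) + A(146.5)].

Repeat about seven times, with starting Gaussian fractions from 90% to 10%, and report the mean and standard deviation. This spread measures fitting sensitivity rather than accuracy. Fitted ratios generally agree much better with HSQC NMR and pyrolysis mass spectrometry, but results vary between laboratories, so check several samples by HSQC.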